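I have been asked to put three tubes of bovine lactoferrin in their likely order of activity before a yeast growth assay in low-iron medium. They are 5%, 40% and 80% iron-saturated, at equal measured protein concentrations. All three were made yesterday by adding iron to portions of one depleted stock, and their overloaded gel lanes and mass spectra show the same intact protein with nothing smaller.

My first thought is to rank them by vacant binding sites. Is there any reason not to? That reasoning breaks down across products with different fragment contents, because a fragment-rich dairy powder can be much more potent than intact protein of similar saturation. Source and iron status then have to be untangled.

These tubes share a parent stock, though, and their profiles match. There is no difference in source or starting fragment content to untangle. Iron is the variable we changed, so I can use the ordinary ranking.

The empty fractions are 0.95, 0.60 and 0.20. I therefore expect the 5% tube to inhibit most and the 80% tube least, without claiming that the MICs will follow those exact ratios.

I will set up twofold dilutions together, using the same inoculum, medium and reading time, with growth and sterility controls. Intact lactoferrin can be weak, so I will start at about 1,024 μg/ml. Any reproducible difference between the tubes can be attributed to their iron status.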